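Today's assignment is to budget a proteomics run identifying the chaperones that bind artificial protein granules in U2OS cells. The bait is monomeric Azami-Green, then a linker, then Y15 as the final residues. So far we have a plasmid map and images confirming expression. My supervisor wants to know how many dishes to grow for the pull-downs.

Scaling up is premature, because this bait may make no granules. Y15 can assemble weakly at the extreme C-terminus, so I will move it to the N-terminus or append HA after it. Visible granules also seem to require cargo oligomerization, so I will switch to tetrameric Azami-Green. The monomer can cluster enough to lower anisotropy yet still look diffuse. Since support for the placement rule is limited, I will compare both layouts with the tail-free version at matched expression, by imaging and pelleting, before counting dishes.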